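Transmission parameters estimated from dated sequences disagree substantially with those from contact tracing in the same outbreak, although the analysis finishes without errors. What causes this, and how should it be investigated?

Most often the two methods are measuring different things. Tracing counts detected links, misses others, and concentrates on people whose transmission was cut short by isolation. Sequences reflect the wider epidemic, including unsampled cases. First compare the same quantity over the same dates, with the same generation time. Use reproduction numbers or growth rates, because the transmission coefficient and susceptible population are often poorly separated in sequence fits.

If the gap remains, suspect the sampling model. Sequencing clusters preferentially, or changing effort over time, distorts birth-death estimates. Let sampling vary by period and refit a random subset of routinely detected cases. Next, look for multiple introductions, which can be mistaken for local transmission, by adding background sequences and analysing local clades separately.

Weak signal is another common cause, since short outbreaks accumulate few mutations. Run a date randomisation test and compare the posteriors with a run sampling only the prior. If the data add little, use external information on the clock rate and infectious period.

The most decisive check is to simulate about twenty similar outbreaks, including the sampling and incomplete tracing, and apply both methods. This also exposes unit errors, software faults and biases that a clean run won't reveal. For example, BEAST2's birth-death SIR model (v2.1.3, default priors) can overestimate the population and underestimate the transmission coefficient, though not in every setup. If your simulations show that pattern, cross-check those two using approximate Bayesian computation with a tree-shape kernel. If the disagreement survives, estimate the reproduction number from the case curve with EpiEstim and report it alongside the sequence and tracing estimates, with their assumptions.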